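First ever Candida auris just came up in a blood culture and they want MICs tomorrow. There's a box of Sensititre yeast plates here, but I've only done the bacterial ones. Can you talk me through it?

Setup is much like the bacterial plates, but needs YeastOne broth and a 24-hour read, so start today. Check expiry dates and the insert, and work gloved in a safety cabinet.

- Suspend colonies from a pure 24-hour culture in sterile water to 0.5 McFarland. If you only have the bottle, subculture now and warn that MICs will take two days.
- Mix 20 µL into 11 mL of broth and dispense 100 µL per well within 15 minutes.
- Plate 10 µL from the growth control well on Sabouraud agar, expecting roughly 10 to 80 colonies.
- Run C. parapsilosis ATCC 22019 or C. krusei ATCC 6258 alongside.
- Seal and incubate at 35°C without CO2. Read at 24 hours if the growth control is pink, otherwise reincubate.
- Read amphotericin B at the first blue well, and other drugs at the first blue or purple well showing clear inhibition.
- For caspofungin, ignore pink wells above the endpoint. Inhibited C. auris can turn the whole row pink. If so, read the well bottoms at about 50% less growth than the control, and withhold this off-label result until confirmed.

CDC's tentative resistance breakpoints in mg/L are fluconazole ≥32, amphotericin B ≥2, caspofungin ≥2, and micafungin or anidulafungin ≥4. Fluconazole resistance is usual. YeastOne can overcall amphotericin B and caspofungin resistance, so confirm those through your reference laboratory. Also refer for FKS1 sequencing if micafungin or anidulafungin exceeds 0.25 by colour, a provisional screen for resistance those breakpoints can miss.

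Notify infection control and public health today, and clean with a chlorine disinfectant, as quaternary ammonium products are unreliable. Treatment, normally an echinocandin, shouldn't wait for your MICs.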